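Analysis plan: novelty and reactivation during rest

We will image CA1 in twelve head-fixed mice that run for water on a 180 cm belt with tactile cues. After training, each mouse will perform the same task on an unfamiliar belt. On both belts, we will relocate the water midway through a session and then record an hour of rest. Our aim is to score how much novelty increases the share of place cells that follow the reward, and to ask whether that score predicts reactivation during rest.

The score cannot simply be new belt minus training belt, because the new belt is also the mouse's second environment. CA1 can become mostly goal-referenced there and remain so after equal training. We could therefore end up relating reactivation to environment order.

1. Counterbalance which belt comes first, train with a fixed reward, and log the laps.
2. Test the first belt before any exposure to the second. A later return may not restore this baseline.
3. Test the second belt at first exposure, train until its lap count matches the first belt's, and test again. The score depends most on this retest.
4. Retest controls kept on the first belt to estimate the effects of time and repeated reward moves. If numbers permit, confirm the pattern in separate cohorts that each experience only one move.
5. For every test, record about 100 laps, move the reward 90 cm, and record 100 more.
6. For cells with reliable fields in both blocks, compute d = min(|Δ|, L − |Δ|), where Δ is the peak displacement and L is belt length.
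7. Set w where a fixed-reward session's shift histogram falls to chance, roughly 15 cm. Cells are space-referenced if d ≤ w, goal-referenced if d ≥ L/2 − w, and otherwise intermediate. Report all three fractions per mouse against a chance level of 2w/L for each referenced class.
8. Correlate population vectors between blocks in both belt and reward coordinates, and check whether goal-referenced fields cluster after the reward or span the belt.

The novelty score will be the fall in goal-referenced fraction between the two second-belt tests, judged against controls. Any remaining excess over baseline will enter the reactivation analysis separately as a possible history effect. We will never pool the two trained belts.

Evidence for persistence is thin, and labs disagree for unknown reasons. Virtual reality can yield only modest goal gains with spatial coding preserved, so we will establish our own pattern before analyzing rest.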